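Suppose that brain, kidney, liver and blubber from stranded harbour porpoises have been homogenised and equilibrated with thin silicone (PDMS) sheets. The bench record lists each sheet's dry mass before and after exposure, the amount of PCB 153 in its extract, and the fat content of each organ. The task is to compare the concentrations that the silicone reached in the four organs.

Silicone absorbs lipid, whose PCBs inflate the extract. Correct every sheet using its own fractional weight gain, f:

C = A / [m(1 + Kf)].

Here C is the polymer concentration, A the blank-corrected amount, m the initial mass and K the compound's lipid/PDMS partition coefficient (roughly 23 if unknown).

A common gain will not serve, because organs differ twofold or more. Nor does fat content predict uptake: expect roughly 0.3% in brain but 0.6% in the leaner kidney, inflating concentrations by about 7% and 15%. Evidence for these sizes is limited, so weigh replicate sheets.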